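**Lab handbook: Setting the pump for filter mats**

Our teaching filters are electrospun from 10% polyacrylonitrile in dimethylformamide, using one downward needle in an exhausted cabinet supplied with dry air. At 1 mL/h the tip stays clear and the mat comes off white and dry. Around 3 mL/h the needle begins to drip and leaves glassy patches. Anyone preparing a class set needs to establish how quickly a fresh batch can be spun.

Normally we stop raising the feed once spinning deteriorates, which can miss a faster window. Ethyl cellulose in aqueous ethanol recovers at 100–150 mL/h, probably by outrunning tip drying and precipitating as ethanol escapes. Our solvent evaporates slowly and contains no added nonsolvent, so the normal rule holds.

1. Begin at 1 mL/h, because that already works.
2. Add 0.25 mL/h at a time until dripping or wetness appears, since either signals excess feed.
3. Return to the last steady setting and inspect the fibers microscopically, because fusion can escape the naked eye.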